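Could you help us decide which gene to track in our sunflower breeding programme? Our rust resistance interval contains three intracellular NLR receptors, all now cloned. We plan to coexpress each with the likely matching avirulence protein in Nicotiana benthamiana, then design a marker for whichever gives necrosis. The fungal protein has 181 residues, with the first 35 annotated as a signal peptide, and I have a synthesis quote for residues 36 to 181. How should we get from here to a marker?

Change the order to the entire spliced coding sequence, including its own start and stop codons. Your marker choice depends on having a recognisable effector, and the quoted fragment could leave all three receptors looking inactive. A predicted cut as distant as 35 may fall inside the mature protein, where losing a handful of residues can abolish the response. Some effectors, however, fail with their signal peptide attached, so you need trimmed forms too.

1. Compare two cleavage predictors, such as SignalP and PrediSi. Treat the boundary as uncertain if they differ or if, as here, it lies past roughly residue 30.

2. Use the synthetic gene as a PCR template for proteins starting at residues 1, 21, 26, 31 and 36, plus any other predicted start. To remove k residues, put a start codon ahead of nucleotide 3k + 1 and retain the native stop. Your four deletions begin at nucleotides 61, 76, 91 and 106. On a tight budget, begin with the proteins starting at 1 and 26.

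3. Clone them into an identical backbone. Test each against all three receptors and a no-receptor control. Include each receptor alone and an established recognised pair.

4. Accept reproducible necrosis requiring both partners as evidence of recognition, whichever form produces it. If the complete protein works and the shortest fails, suspect excessive trimming and keep that receptor.

5. Where feasible, retest negatives in resistant and susceptible sunflower, which may reveal a faint response. Exclude nothing on the strength of one construct.

6. Design your marker in the responding gene and confirm that it segregates with resistance.

The support for these particular lengths is limited, so let the comparison choose your working construct. It will not establish the natural cleavage site.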